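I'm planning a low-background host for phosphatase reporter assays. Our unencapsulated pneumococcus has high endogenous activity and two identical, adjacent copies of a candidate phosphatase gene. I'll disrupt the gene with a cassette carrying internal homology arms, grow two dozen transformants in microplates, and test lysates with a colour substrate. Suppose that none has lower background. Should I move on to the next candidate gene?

Best answer: Before moving on, ask what those transformants would actually have tested. Resistance certifies that one of two available sites was altered. In any screen with that ambiguity, many apparent attempts can amount to the same attempt repeated, leaving the alternative unexplored.

Your two dozen might all be disrupted in a quiet copy while its neighbour keeps producing phosphatase. You would then abandon the very gene that you need to remove.

Identical tandem copies aren't necessarily knocked out equally often, and the one behind the phenotype may be the one you never get. The evidence is limited to one locus, with no explanation, but it means that unchanged background would establish neither redundancy nor irrelevance.

Your next move should be to map about twelve independently derived clones. Put one primer beyond the insertion site, and the other outside the duplication for copy one or across the junction for copy two. Check that the duplication survives. Simply seeing one intact band and one disrupted band won't identify the copy.

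If only copy one is hit, inspect the junction for a strongly transcribed gene pointing into copy two with no terminator between. That would strengthen the case for pursuing it. Then rebuild the cassette with an arm anchored in sequence specific to that position. Success isn't assured, so map the new clones too before assaying their lysates.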